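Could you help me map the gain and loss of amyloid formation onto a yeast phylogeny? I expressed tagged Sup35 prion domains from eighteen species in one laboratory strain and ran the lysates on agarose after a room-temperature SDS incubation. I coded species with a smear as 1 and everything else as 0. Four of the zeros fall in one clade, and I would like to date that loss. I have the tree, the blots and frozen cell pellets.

A reconstruction from this table could date a loss that never happened. Some very resistant amyloids stay out of agarose until boiled, so your zeros may include strong amyloid formers. Fix the coding first.

1. Lyse the pellets and clear gently, at 1,600 g for 10 minutes. Split each lysate in SDS sample buffer, boil half for about 7 minutes, and run it next to the unheated half. Transfer the wells too, and verify that a heat-sensitive prion control collapses.
2. Assign 1 wherever either half gives a polymer smear. Smears that outlast boiling or emerge only afterward both qualify.
3. Assign 0 only for monomer alone in both halves. Where nothing migrates, enter missing data until you have checked expression, clearing and transfer.
4. Back up changed calls with thioflavin T staining and hexanediol resistance in cells. Nobody knows how widespread heat-dependent entry is.

Then reconstruct the ancestral states. If the clade stays negative, describe it as lacking detectable amyloid with these constructs, this strain and these expression conditions.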